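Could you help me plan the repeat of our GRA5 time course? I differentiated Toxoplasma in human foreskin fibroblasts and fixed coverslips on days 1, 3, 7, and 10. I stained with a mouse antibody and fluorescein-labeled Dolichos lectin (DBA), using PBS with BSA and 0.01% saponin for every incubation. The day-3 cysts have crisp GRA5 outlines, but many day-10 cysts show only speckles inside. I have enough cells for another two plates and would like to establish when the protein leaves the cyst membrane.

First establish whether it leaves at all. Saponin kept in the buffers can remove peripheral GRA5 from roughly half of day-10 cysts while sparing nearly all young ones. Your uniform protocol could therefore produce the whole trend.

1. Grow at least three coverslips per age. Fix them in 4% paraformaldehyde for 10 minutes and quench with 0.1 M glycine.
2. Give the first 0.01% saponin for 10 minutes, then wash it out. Make the block, antibodies, lectin, and every wash without detergent. This is the coverslip that answers your question.
3. Block the second for 30 minutes at room temperature with 0.01% saponin, and retain saponin throughout staining. You need it because the pulse leaves walls at days 1 to 3 invisible with DBA, whereas continuous exposure shows them at days 2 and 3.
4. Handle the third like the second, substituting 0.2% Triton X-100. It reveals your day-1 wall and provides an extraction control. Expect weakened GRA5 even in young cysts.
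5. Locate cysts by transmitted light and confirm them with a bradyzoite marker. Searching by DBA would exclude young pulsed cysts.
6. For every age and treatment, divide the cysts with peripheral GRA5 by all cysts imaged.
7. Where DBA shows, mask the widest plane and measure concentric one-pixel layers. Subtract background and scale each channel to its maximum. A GRA5 peak at or just outside the DBA peak suggests wall or membrane, which confocal imaging cannot cleanly separate.

If old cysts keep their outlines after the pulse but lose them in continuous saponin, suspect extraction. The speckles might be displaced or newly accessible protein, so a dark pulsed interior does not establish absence.

The evidence for this approach is limited to one strain in fibroblasts. Try all three treatments on days 1 and 10 before using your second plate.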